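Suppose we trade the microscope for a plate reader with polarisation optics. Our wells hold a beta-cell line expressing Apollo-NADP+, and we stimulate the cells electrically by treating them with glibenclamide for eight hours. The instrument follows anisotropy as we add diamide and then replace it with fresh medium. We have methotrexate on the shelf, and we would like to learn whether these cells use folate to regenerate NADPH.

Most of you would dispense both drugs in one pass. But hours of methotrexate can erase the effect, possibly because NAD kinase is inhibited and the NADP+ pool never expands. Changing instruments does not change that biology. Keep all eight hours of stress, and add methotrexate at hour seven. Then subtract baseline anisotropy from the final plateau and compare with vehicle. Expect recovery to finish lower, with about the same half-time. Confirm the timing in your own line, and measure the pools before blaming the kinase, because that part remains an inference.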